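Every sequencing read from one vector insertion carries the same stretch of neighbouring genome. In clone tracking, those reads can therefore fail a strict identity cutoff all at once, possibly because that stretch differs from the reference. A major clone disappears, and the remaining clones look larger than they are.

Purity cutoffs cause a comparable loss with DNA from phenolic-rich roots. Extracts made with an inhibitor-removing kit may fail on absorbance yet work in PCR, since the absorbing contaminants need not inhibit the enzyme. In both cases, a rigid standard excludes real positives, and only examining the rejects reveals it.

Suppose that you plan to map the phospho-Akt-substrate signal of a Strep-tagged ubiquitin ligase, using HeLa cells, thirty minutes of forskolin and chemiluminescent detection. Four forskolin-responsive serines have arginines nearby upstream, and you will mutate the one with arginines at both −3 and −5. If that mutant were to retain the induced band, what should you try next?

Look first at how the other three serines were eliminated. They failed a sequence standard and were never tested, like the discarded reads and extracts. The one survivor has been credited with all the signal, so a persistent band could send you after a faulty antibody lot, or make you abandon a real site.

Akt-substrate antibodies can detect PKA-type sites that lack the −5 arginine. With several basic sites phosphorylated, persistence is the expected result, although the mutant evidence is too limited to predict its strength. Keep your first substitution and add the others, up to the quadruple mutant, with each single for comparison. Blot all beside wild type, with and without forskolin, and normalise to recovered ligase. Find the combination that brings induction to background and check that it remains active. Then restore its serines one at a time to identify those that return signal.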